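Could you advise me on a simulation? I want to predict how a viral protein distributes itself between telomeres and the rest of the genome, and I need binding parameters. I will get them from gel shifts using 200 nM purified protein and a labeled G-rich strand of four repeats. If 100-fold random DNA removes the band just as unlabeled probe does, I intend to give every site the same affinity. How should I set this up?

Measure those affinities first, since assuming them equal would dictate your prediction. Purified herpesvirus 6B U94 gives the gel you describe, but direct measurement under other conditions shows a roughly 100-fold preference for the C-rich strand over the G-rich strand, with no detectable binding to a scrambled strand. Your protein may also be selective. Titrate it against both strands, the duplex and scrambled versions matched for length and composition. Most genomic DNA is double-stranded, so base the model on the duplex comparison, and treat its output as a prediction to test in cells.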